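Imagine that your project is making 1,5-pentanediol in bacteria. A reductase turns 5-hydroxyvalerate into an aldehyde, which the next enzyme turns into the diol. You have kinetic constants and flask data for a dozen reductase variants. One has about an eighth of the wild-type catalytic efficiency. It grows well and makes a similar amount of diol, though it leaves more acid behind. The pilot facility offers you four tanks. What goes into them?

Most of you have already crossed off that sluggish variant. But look at what it has managed. It lost most of its efficiency and kept its titer, so this step may have capacity to spare.

Now move to a tank, where flux is higher. A fast reductase may release aldehyde more quickly than its partner can take it away. Proteins get damaged and growth suffers. Some aldehyde is oxidized straight back, so you have spent ATP and NADPH to recover your starting acid. You see that acid and call for a faster enzyme, when a slower one might have solved the problem.

How do we choose, then? Let the flasks eliminate only poor growers and clearly poor producers. Put the rest along an activity axis using v = kcat × S/(Km + S), trying several substrate concentrations and checking kcat/Km too. Tank one gets wild type. Tank two gets the slowest survivor. Tank three gets the best flask producer, and tank four covers the biggest empty stretch of your axis.

The evidence here is slim, enough to justify a tank but no promises. Watch biomass, acid and diol over time, and rerun whichever wins.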